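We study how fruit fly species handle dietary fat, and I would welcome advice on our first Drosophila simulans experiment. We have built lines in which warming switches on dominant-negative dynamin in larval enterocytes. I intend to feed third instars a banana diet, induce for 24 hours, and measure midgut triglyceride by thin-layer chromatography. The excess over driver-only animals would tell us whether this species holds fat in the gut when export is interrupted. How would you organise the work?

Build the experiment around an early harvest, provisionally at 6 hours. In melanogaster larvae, this block packs the posterior midgut with droplets within about 3 to 6 hours, yet much of that lipid is gone by the next day. Gut stores reflect uptake and synthesis minus export and consumption, and a later loss of uptake is one possible cause. A flat result at 24 hours could wrongly suggest that simulans does not retain fat.

That window is based on qualitative observations of second instars, and you are changing species, stage and food. Establish your own by Nile red staining at 0, 3, 6, 9, 12 and 24 hours, with controls given identical warming. Select the earliest heavy loading, using lipophorin knockdown as a benchmark if you have it.

Then raise larvae at 18°C until just short of harvest, and start each pool separately on food at about 29°C so that exposures match. Express triglyceride relative to polar lipid, and confirm droplets in siblings. Investigate weak staining with shorter inductions first.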